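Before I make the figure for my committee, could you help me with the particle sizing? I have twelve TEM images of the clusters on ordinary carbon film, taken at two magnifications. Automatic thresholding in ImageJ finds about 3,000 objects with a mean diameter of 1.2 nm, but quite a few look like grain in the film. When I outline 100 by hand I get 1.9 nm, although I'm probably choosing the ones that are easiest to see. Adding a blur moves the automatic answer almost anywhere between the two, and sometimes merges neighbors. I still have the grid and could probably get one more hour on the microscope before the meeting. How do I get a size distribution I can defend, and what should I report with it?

I'd spend the hour getting better images, because neither number is defensible yet. Grain pulls the automatic mean down, and picking by eye probably pushes yours up.

Ask for HAADF-STEM, where gold stands out brightly even on your existing grid. If possible, also bring a dilute, well-washed sample on ultrathin carbon, your best option if only bright field is available. Take 10 to 15 fields across several squares at one calibrated magnification, around 0.05 to 0.1 nm per pixel. Focus on a neighboring area, since the beam can merge clusters, and image blank film at identical settings.

In ImageJ, choose the blur, threshold and minimum size so the blank gives almost no detections, then fix them for every image. Exclude edge and touching particles, aim for at least 300, and check a few fields by hand.

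If you can't get the session, use only your higher magnification images and outline every particle in randomly chosen boxes. Have a colleague repeat some independently.

Show a representative image with a scale bar and outlines, beside a histogram of equivalent circular diameters. Report the mean, standard deviation, particle and field counts, imaging mode, pixel size, processing settings and exclusions. Mark the detection limit on the histogram, and say that missing smaller clusters biases the mean upward.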